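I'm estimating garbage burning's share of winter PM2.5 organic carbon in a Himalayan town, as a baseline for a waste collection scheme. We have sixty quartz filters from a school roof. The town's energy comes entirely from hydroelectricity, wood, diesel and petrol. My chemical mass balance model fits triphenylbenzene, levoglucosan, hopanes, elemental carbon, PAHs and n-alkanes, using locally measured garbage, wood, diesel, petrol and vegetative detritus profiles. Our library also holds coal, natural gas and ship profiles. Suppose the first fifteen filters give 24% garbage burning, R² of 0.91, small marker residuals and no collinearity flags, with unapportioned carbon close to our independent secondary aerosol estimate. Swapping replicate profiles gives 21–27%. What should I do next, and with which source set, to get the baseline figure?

Your five profiles match the town as you describe it. Wood, diesel and petrol cover the combustion fuels, garbage is the target, and vegetative detritus accounts for plant waxes. Hydroelectricity adds no local smoke. So I'm asking whether anything in the first fifteen filters suggests that this set is misleading.

A good R² alone wouldn't persuade me, because similar sources can trade carbon while the overall fit stays good. Garbage and wood smoke both contain levoglucosan, for instance. However, triphenylbenzene gives the model a separate handle on burning plastic, there are no collinearity flags, and the marker residuals are small. I see little sign of that trade here.

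The plastic content of garbage varies, which could shift the ratio of marker to carbon considerably. But your profiles are local, and swapping replicates moves the answer only from 21% to 27%. Levoglucosan can degrade in air, though cold conditions and short distances should limit the loss.

A missing source is the other plausible worry. Coal would matter if there were kilns or coal stoves, but your energy inventory excludes it, and there is no local basis for natural gas or ships. Substantial imported primary pollution should tend to leave marker misfits or excess unexplained carbon, whereas your remainder agrees with an independent secondary aerosol estimate. Adding those library profiles would let absent sources absorb hopanes and PAHs, perhaps improving the fit while making the attribution worse.

I would run the remaining forty-five filters with the same five local profiles and the same markers. Calculate the baseline as total garbage-derived organic carbon divided by total measured organic carbon across all sixty, using concentrations weighted by sampling duration, and report it as the winter share at the school site. Keep applying your existing fit diagnostics to each filter, and repeat the replicate-profile swap on the full set to give a sensitivity range. I am confident in the source set, and moderately confident that the final figure will land near a quarter, since the first fifteen may not capture the whole winter.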